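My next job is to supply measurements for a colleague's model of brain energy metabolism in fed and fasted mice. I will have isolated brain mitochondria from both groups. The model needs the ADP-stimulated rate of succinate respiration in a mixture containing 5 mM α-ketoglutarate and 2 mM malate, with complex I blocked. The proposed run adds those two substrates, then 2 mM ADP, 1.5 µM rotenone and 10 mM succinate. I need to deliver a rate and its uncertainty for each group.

A succinate plateau comes from mitochondria consuming oxygen in everything that has been added so far. Rotenone stops complex I, but the earlier substrates remain and still influence the rate. For mouse brain, having α-ketoglutarate and malate there first brings the plateau down by something over or around 40% relative to glutamate and malate, and it can flatten a difference between groups.

That would trouble me if I were asked to compare complex II-linked capacity. But the model calls for the rate in this very mixture. Any slowing under these conditions is part of the quantity requested, and switching to glutamate would hand my colleague a number for the wrong conditions. The proposed run is correct, so here is how I'll do it.

First, I'll calibrate the oxygen sensor, measure protein in each preparation and load the same amount every time. I'll alternate fed and fasted samples so that time on ice is balanced between them.

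Second, I'll add 5 mM α-ketoglutarate and 2 mM malate, let the trace settle, and add 2 mM ADP.

Third, I'll add 1.5 µM rotenone and 10 mM succinate, then take the slope over a stable stretch before oxygen runs low. Between samples I'll clean the chamber well to remove the rotenone.

Fourth, I'll subtract instrument background, divide by protein and average any replicates within each mouse. From those values I'll calculate each group's mean and confidence interval, along with the difference between fed and fasted animals.

Last, I'll name the result succinate respiration in the presence of α-ketoglutarate and malate, and list the concentrations beside it. If the groups agree, that will mean they respire alike in this mixture, which is what the model needs to know.

I need no correction factor or extra glutamate arm. I'll follow the proposed order and send the rates as measured.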